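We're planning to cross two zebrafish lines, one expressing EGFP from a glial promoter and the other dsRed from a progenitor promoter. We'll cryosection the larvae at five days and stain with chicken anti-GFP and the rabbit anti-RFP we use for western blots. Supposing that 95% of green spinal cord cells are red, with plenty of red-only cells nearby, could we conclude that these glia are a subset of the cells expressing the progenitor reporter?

Not from that alone. You would be inferring that one population lies inside another from a probe that is assumed to tell their labels apart. When a probe detects its own target and the other label too, it draws exactly that nested picture, even if the populations are entirely separate.

In your sections, anti-RFP binding to EGFP would paint the glia red, and you would assign them a progenitor identity they might not have. The red-only neighbours would show only that dsRed produces no green signal. Good western blots wouldn't establish selectivity in fixed tissue either.

Some rabbit anti-RFP antibodies recognise EGFP, so that EGFP-only cells stain double-positive while dsRed-only cells remain red. The evidence comes from cultured cortical cells and is limited, so for your antibody in fish this is a suspicion to test.

Collect larvae from each parental line, and process them alongside the cross with every antibody and identical imaging settings. Glia in the EGFP-only line should be red-negative, including the brightest. If they are red, omit anti-RFP. Loss of signal implicates that antibody, which you should replace, whereas persistence points to secondary binding, bleed-through or autofluorescence. Claim a subset only if the overlap survives thresholds that exclude EGFP-only cells and still detect dsRed-only cells.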